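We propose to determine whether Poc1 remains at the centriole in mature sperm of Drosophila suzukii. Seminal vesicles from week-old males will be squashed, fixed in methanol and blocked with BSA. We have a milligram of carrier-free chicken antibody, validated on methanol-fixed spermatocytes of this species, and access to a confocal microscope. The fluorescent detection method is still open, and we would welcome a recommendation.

Review: One might fear that methanol destroys the epitope, but the antibody is validated under that fixation.

What the validation cannot supply is the background in a different cell type. A specialized structure may retain a detection reagent that its precursor ignores, and when this happens at the predicted location, the error looks like success.

The default choice here would be goat or donkey anti-chicken, both of which are mammalian IgG. In D. melanogaster, most tested IgG secondaries from these hosts label the centriolar region of mature sperm without primary, even though earlier stages can be clean. If suzukii shares this unexplained property, Poc1 would seem to persist whether it does or not.

That possibility warrants a check, though it doesn't rule out IgG in your species. Incubate mature suzukii sperm with the candidate secondary alone, using the intended incubation and imaging settings. If the nuclear base stays blank, use it.

Otherwise, choose an anti-IgY VHH or label your primary, since the few VHH and IgY conjugates tested in melanogaster give no such signal. Start with 2 mg/mL antibody in 0.1 M bicarbonate, pH 8.3, and a tenfold molar excess of NHS-ester dye for one hour, then desalt. Expect dimmer staining. Before interpreting it, require a blank nuclear base in mature sperm given the VHH alone, or nonimmune IgY at the same concentration and dye load.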